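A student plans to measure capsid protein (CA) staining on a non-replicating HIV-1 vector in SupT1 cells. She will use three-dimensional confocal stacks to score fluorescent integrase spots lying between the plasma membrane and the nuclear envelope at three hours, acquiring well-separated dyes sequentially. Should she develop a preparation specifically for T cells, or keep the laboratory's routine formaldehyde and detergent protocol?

Bleed-through might seem a danger, but sequential imaging of well-separated dyes addresses it.

Inferring amount from antibody binding inside cells does raise the question of access, since a bound partner can make a plentiful protein appear depleted. That happens to capsids in T-cell nuclei, where a layer of CPSF6 imitates uncoating. Efficient staining there takes both PF74, to dislodge the layer, and methanol after fixation.

The error requires that nuclear coat, however, and every particle she will score lies outside the nucleus. Cytoplasmic particles stain without unmasking, so a special preparation has nothing to correct, and PF74 would introduce a drug that can disturb capsids.

She should keep the routine protocol: fix in 4% formaldehyde for 15 minutes, permeabilise and stain as usual. She can then outline spots in the integrase channel and express their CA intensity relative to identically stained virions on the glass.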